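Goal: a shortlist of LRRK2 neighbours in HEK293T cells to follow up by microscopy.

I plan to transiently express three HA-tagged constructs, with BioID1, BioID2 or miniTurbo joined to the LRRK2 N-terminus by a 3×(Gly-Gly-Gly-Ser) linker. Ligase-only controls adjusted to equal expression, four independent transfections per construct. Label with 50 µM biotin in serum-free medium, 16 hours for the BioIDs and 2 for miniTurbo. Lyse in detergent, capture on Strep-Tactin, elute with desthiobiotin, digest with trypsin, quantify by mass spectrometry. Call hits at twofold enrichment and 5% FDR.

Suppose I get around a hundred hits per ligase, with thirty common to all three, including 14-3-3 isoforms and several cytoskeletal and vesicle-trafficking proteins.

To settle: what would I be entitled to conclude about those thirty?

If I picture a newly made LRRK2 molecule, it has to fold with a ligase attached to its N-terminus. Could that leave it misfolded or inactive? To spoil the shortlist, all three fusions would have to occupy much the same wrong surroundings. But the linker is flexible, the kinase domain is far away in the sequence, and LRRK2 generally tolerates N-terminal tags as large as GFP. Recovering 14-3-3 proteins, its established phosphorylation-dependent partners, alongside cytoskeletal and trafficking proteins also fits a normally behaving protein. That doesn't prove kinase activity, but I'm not claiming that these neighbours depend on it.

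The cell then loses its serum. Over 16 hours, growth signalling falls and autophagy rises, which could change the company LRRK2 keeps. However, the controls experience the same withdrawal, and my thirty also appear after only two hours with miniTurbo. Prolonged starvation might explain some BioID-only hits, but it is a poor explanation for the shared set. Once the cell is lysed, its neighbours are already covalently marked, so complexes needn't survive the detergent.

Throughout labelling, the cell also holds much more LRRK2 than usual, and the excess could meet proteins that endogenous LRRK2 rarely sees. Expression-matched ligase controls account for much of the random cytosolic labelling, though not this spillover. I'd expect it to affect some individual candidates, which is tolerable in a list intended for follow-up.

I can conclude that the thirty are reproducible candidate neighbours of overexpressed, N-terminally tagged LRRK2 in serum-deprived HEK293T cells, supported across three ligases and two labelling periods. They need not be direct binders or substrates, and hits seen with only one ligase need not be false. I would take the thirty to microscopy as planned, preferably at near-endogenous expression, using 14-3-3 as a positive reference.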